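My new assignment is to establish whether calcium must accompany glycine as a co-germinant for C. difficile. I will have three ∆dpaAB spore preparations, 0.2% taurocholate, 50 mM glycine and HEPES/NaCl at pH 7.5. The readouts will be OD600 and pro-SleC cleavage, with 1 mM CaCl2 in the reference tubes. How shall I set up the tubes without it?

I am inferring one role from an absence, yet taking away shared equipment can halt several processes and exaggerate the one under study. Sec22b knockdown, intended to block one delivery route in immune cells, can also deplete a class of endosomes, which may explain some of the lost antigen presentation.

My possible second casualty is a low-micromolar calcium requirement, probably for a cofactor. Just 2–10 µM EGTA inhibits germination, so thorough depletion would make a dispensable signal look necessary.

I will therefore omit CaCl2 but keep the trace background, using neither chelator nor resin. In other tubes I will titrate EGTA up to 50 µM, then match the lowest largely blocking dose with equimolar CaCl2. Rescue, even partial, would support a trace role, provided that calcium alone does not stimulate.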